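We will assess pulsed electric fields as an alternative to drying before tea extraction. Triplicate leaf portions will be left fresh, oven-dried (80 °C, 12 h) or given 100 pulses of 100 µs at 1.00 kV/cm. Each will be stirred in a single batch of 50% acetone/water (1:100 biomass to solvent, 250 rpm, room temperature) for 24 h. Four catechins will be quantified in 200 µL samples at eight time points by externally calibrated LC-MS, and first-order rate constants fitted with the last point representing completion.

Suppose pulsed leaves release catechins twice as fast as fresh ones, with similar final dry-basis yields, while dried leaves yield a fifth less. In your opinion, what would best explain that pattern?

The best explanation is that pulsing speeds access to the same catechin pool, while oven-drying destroys part of it.

Electroporation opens the plasma and vacuolar membranes, lowering resistance to diffusion without making more catechin. Acetone eventually disrupts fresh cells too, so fresh leaves catch up. Drying allows polyphenol oxidase to act as the leaf warms, and 12 h at 80 °C permits further oxidation and epimerisation, reducing the four measured compounds.

Could a single extraction have left enough behind to distort the comparison? Catechins dissolve readily in 50% acetone, and at 1:100 the liquid within the tissue holds only a few percent of the total at most. Fresh and pulsed leaves also reach the same yield despite a twofold rate difference, which is what near-complete extraction predicts. Dried leaves have already lost membrane integrity and have a full day to rehydrate, so retention is an unlikely source of a 20% gap.

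Pulsing therefore halves the extraction time relative to fresh leaves and avoids the losses from this drying treatment.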